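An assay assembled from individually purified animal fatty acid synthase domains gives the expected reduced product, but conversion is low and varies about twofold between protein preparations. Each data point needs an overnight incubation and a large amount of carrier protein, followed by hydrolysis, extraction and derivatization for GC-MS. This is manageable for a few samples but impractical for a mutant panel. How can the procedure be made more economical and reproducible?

I would replace the GC-MS endpoint with a continuous NADPH assay in small volumes and standardize the proteins, since the variation probably reflects ACP loading or the active fraction of ketosynthase (KS).

1. Make one large ACP batch for the whole panel. Modify it fully with Sfp, confirm by intact MS, and freeze single-use aliquots. Pool the other unchanged domains too.

2. Purify every KS variant identically, finishing with size exclusion and collecting the dimer, which is the active form. Differences in dimer content can easily masquerade as mutational effects.

3. Unless the ketoreductase is your subject, replace it with bacterial FabG or MabA. These naturally work as separate enzymes and may couple better than an excised domain. Start at 2 to 5 µM and check that doubling it leaves the rate unchanged.

4. Run 20 µL reactions in black 384-well plates at 25 °C and pH 7. Start with 0.5 to 2 µM KS and transferase, 30 to 50 µM holo-ACP, 50 µM starter acyl-CoA, 100 µM malonyl-CoA and 50 µM NADPH. That uses about 10 µg of ACP per well.

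5. Follow fluorescence for 10 to 30 minutes, exciting at 340 nm and reading at 460 nm. Calibrate with NADPH and subtract a blank containing inactive KS.

6. Compare initial rates with wild type on each plate, ideally using two independent preparations. Reserve GC-MS for confirming products from interesting mutants.

Try wild type first. If its rate barely exceeds background, use LC-MS of the intact ACP instead. An acid-quenched 5 to 10 µL sample shows the bound intermediates without hydrolysis or derivatization, and reveals which step is stalling.

If your question does not require separate domains, put the mutations into full-length synthase. Its tethered ACP makes turnover much faster, so 20 to 100 nM enzyme usually gives a rate within minutes, with no added carrier protein.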